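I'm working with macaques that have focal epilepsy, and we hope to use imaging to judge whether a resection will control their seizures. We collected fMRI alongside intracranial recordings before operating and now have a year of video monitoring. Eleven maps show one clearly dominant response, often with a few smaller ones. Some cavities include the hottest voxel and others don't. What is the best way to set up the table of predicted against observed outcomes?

Use four rows: peak removed, main cluster clipped with its peak nearby, only a weaker cluster removed, and no significant cluster removed. Compare the first with the last, and let only the last predict failure. Leave the middle two indeterminate. Electrodes can mask the real focus, which may be why people often improve after losing just a weaker cluster, so a two-row table could badly overpredict failure. Human findings are few and conflict across labs, and macaques may differ. Collapse the rows afterwards to see whether your failure predictions worsen.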